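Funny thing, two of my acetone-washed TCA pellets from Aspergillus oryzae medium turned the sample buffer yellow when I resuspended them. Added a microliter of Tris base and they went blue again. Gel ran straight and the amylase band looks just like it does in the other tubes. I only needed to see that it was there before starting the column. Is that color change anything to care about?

No, go ahead with the column. A little leftover TCA acidified those two samples, and bromophenol blue turns yellow as the pH falls from about 4.6 to 3. Tris base is the standard fix, and the straight lanes and matching bands show that it worked.

Next time, remove the last drop of TCA after a brief second spin, and add another cold acetone wash if it keeps happening.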